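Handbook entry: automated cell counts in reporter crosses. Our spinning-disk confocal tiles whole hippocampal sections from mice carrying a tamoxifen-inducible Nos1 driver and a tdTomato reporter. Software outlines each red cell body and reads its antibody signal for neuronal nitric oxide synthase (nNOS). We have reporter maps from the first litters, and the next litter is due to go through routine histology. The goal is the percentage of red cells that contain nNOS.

Request brief fixation in 1% paraformaldehyde (PFA). Routine 4% can hide about half the positives, probably by masking epitopes, and software cannot count absent staining.

1. Prepare 1% PFA in 0.1 M phosphate buffer, pH 7.4. Exclude 4% even from perfusion, because shorter exposure alone may not help.
2. Pilot the timing, which is not established. Immerse fresh blocks at 4°C for one, two or four hours, and adopt the shortest time that preserves structure and tdTomato throughout.
3. Stain some 4% tissue in the same batch, since the gain depends on antibody and cell population.
4. Rinse promptly and embed in agarose before cutting 50 µm sections, because the blocks will be soft.
5. Never set the software's background threshold on pyramidal cells, which show real nNOS after light fixation. Review thin planes so that their dendrites are not credited to red cells.
6. Report 100 × double-positive somata / all red somata per mouse, with the fixation. Call it a lower bound, because soma outlines miss cells that stain only in their processes.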